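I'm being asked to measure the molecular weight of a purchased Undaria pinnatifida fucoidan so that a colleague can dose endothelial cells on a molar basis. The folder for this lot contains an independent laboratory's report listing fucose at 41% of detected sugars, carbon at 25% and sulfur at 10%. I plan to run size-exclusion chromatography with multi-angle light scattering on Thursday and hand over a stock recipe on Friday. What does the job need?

It needs a careful size measurement, and SEC-MALS is the right tool.

I would hesitate if the molecular weight were being used to prove what is in the bottle. One product sold as fucoidan gives a respectable value near 10 kDa although it has almost no sulfur and mannitol is the only sugar detectable in it. An uncharacterized lot therefore needs its sugars and sulfate examined first.

This lot already has those results, from an independent laboratory. Fucose is a major sugar, and 2.25 × (10/25) gives an estimated 0.9 sulfates per sugar. Both fit a fucose-rich Undaria product. Repeating the hydrolysis would answer a question that is already settled, so I'll go straight to sizing.

1. I'll equilibrate the aqueous column in a filtered eluent with enough salt, such as 0.1 M sodium nitrate, to screen the polymer's charges, and wait for steady baselines.

2. I'll confirm detector calibration, normalization and alignment with our usual standard.

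3. I'll dissolve the powder in eluent at about 2 mg/mL, allowing for its moisture content, give it time to hydrate and filter it.

4. I'll inject a blank and then replicate samples, processing them with a refractive index increment appropriate to fucoidan in that eluent. I'll check mass recovery to be sure that the peak represents the sample.

5. I'll report the weight-average and number-average molecular weights and the dispersity. The number average is the one that converts mass into moles of chains. If it were 50 kDa, for example, a 1 mg/mL stock would be 20 µM.

My colleague should get the mass concentration as well, since the chains will span a range of lengths. Whether the material affects endothelial cells is for the cell assay to answer. I'll keep Thursday's booking and send the stock recipe on Friday with the lot report attached.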